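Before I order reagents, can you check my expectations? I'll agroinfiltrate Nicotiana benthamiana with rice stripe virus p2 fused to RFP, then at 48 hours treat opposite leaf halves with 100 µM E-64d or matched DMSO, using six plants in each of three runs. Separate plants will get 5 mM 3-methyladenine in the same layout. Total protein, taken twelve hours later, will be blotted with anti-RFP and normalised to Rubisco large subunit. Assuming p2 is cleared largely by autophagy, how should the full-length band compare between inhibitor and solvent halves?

With synthesis continuing, slower clearance should raise the amount of p2-RFP. E-64d inhibits vacuolar cysteine proteases and preserves delivered cargo, which a total extract includes, while 3-methyladenine reduces autophagosome formation.

A misleading result with normal-looking controls could arise at normalisation, since Rubisco is itself an autophagy substrate. To hide a twofold rise in p2, however, Rubisco would also have to double. Its large, slowly renewed pool should barely change over twelve hours in normally lit leaves.

Another unseen step is inhibitor movement into the control half, which would shrink the difference. The midrib largely confines infiltrated liquid, so transfer sufficient to equalise the halves is unlikely. Finally, solvent controls cannot reveal off-target drug effects, but these mainly limit how firmly a rise proves autophagy, and the two inhibitors act at different steps.

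The full-length band, normalised to Rubisco, should therefore be stronger in both the E-64d and the 3-methyladenine halves than in their paired solvent halves. The size depends on the half-life of p2 and the completeness of inhibition, so it may be moderate and differ between drugs. The 3-methyladenine control should match its own solvent, usually water or buffer. The plan is sound for ordering.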